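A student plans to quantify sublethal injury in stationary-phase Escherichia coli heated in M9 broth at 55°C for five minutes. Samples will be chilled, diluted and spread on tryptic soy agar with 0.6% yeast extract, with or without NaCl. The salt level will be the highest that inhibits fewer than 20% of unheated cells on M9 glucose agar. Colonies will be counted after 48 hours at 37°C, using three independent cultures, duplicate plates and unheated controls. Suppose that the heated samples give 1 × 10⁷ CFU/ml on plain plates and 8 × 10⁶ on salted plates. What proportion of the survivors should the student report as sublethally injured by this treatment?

Let's start with the arithmetic: one minus 8 × 10⁶ divided by 1 × 10⁷ gives 20%, or about 0.1 log. For that to measure injury, the salted plate must stop damaged cells while only just permitting healthy ones, so we need to see what each step does to that threshold.

Chilling and dilution could stress heated cells or allow some repair, but both plates receive the same suspension, and prompt plating from cold, isotonic diluent should keep the effect small. The agar matters much more. We chose the salt level on M9 glucose, where E. coli must cope largely by accumulating potassium glutamate and making trehalose. We then use it on tryptic soy agar with yeast extract, which supplies glycine betaine, proline and other osmoprotectants, along with ready-made nutrients for repair. Cells take up these solutes through ProP and ProU, and submillimolar betaine is enough to help substantially.

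Is that shift large enough to matter? As rough estimates, the limit is around 3% NaCl on minimal agar and 4 to 5% or more on rich agar. The rich medium's own 0.5% NaCl offsets only part of that difference. Our salted plate is therefore well short of the intended challenge, and many injured cells can probably repair and grow on it. We also allowed salt to inhibit up to 20% of unheated cells, so the observed gap needs correcting against the unheated controls on this same agar, and it is small enough to be ordinary plating scatter.

We should not report 20% as the proportion injured. The student can report an apparent 20% reduction on this medium, but it probably underestimates injury, and the true proportion cannot be recovered from these counts. The experiment should be repeated with the salt limit determined on tryptic soy agar with yeast extract, or with M9 agar used throughout, correcting the heated salted-to-plain ratio by the unheated ratio.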